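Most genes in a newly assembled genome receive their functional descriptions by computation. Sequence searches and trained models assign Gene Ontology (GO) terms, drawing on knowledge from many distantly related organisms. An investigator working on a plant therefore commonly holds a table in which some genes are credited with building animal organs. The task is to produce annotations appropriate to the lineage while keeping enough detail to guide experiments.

GO supplies taxon constraints, and it is tempting to delete every violating term with its descendants. However, some terms curated for plant genes lie beneath, or regulate, terms defined around animals. Deletion that spreads through the graph removes these as well. The frequency of such conflicts is unmeasured and should be counted in the release being used.

The safer construction runs upward. Begin with every experimentally supported term in the whole clade. Breadth matters greatly: green plants together supply roughly a quarter of GO, whereas a narrow set from one crop may be about a tenth that size. Add terms constrained to occur only in the clade, annotated or not. Then add all ancestors, recording their origins.

Next, apply the constraints as flags and examine each conflict individually. A real plant process stays even under a forbidden ancestor. An effect on another organism stays if it serves the analysis. An annotation that appears to be a prediction bearing a manual evidence code is rejected, after which the ancestors are recalculated. Some animal ancestors will still enter through valid terms. Following only "is a" and "part of" links, and hiding such ancestors while retaining them for structure, are reasonable but untested responses.

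Each prediction outside the finished set is then replaced by the most specific allowed ancestor along every upward path. This preserves the part of the prediction that could apply to a plant. The replacements, often several, are hypotheses, and the original remains on record.

Audit the outcome by justifying every lost experimental annotation and tracing every surviving animal term. Search the exclusions for valid functions that may lack annotations, such as halotropism, and add them manually.

Coverage will be poor in little-studied clades, and broad summaries need only a GO slim. Support for the procedure rests on worked plant examples, so any gain in accuracy must be tested on held-out experimental annotations.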